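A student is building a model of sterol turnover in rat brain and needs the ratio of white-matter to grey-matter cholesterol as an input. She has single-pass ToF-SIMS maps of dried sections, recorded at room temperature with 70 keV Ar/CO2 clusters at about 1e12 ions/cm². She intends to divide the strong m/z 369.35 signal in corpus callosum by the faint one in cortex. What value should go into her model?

**1. Can she use the quotient from these maps?**

She cannot use it yet. Ar/CO2 can nearly lose grey-matter cholesterol, so her denominator may reflect poor sensitivity or matrix suppression. Her model could then assign far too little cholesterol to cortex.

**2. Doesn't a beam that fragments less always give more signal?**

No, because counts also depend on the material ejected and ionised per impact. In single-pass, positive-mode imaging of dried brain, 40 keV C60 gives more m/z 369.35 than her beam despite fragmenting more. However, C60 also nearly misses grey matter in some laboratories, and its advantage should not be assumed in negative mode.

**3. How should she obtain the input?**

She should start with water clusters, about 20,000 molecules each at 70 keV, which reveal both tissue types and appear less prone to matrix effects. Because the ranking has little replication, she should compare beams on spare tissue at matched dose, averaging counts / (dose × area) over about five areas per region. She should then remeasure the ratio and check it against independently measured concentrations before modelling.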